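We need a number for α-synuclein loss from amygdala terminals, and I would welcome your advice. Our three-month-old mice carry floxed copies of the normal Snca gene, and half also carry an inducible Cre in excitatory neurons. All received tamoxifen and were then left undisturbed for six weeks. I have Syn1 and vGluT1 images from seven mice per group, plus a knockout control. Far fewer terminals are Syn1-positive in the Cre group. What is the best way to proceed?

Build your terminal masks from vGluT1 alone, so that terminals with no remaining α-synuclein stay in the analysis. You can then use the Syn1 images you already have.

A second antibody to a distant epitope becomes important in tissue that is forming aggregates, where residues 91–99 may be inaccessible although the protein is still present. Your mice have simply had a normal gene deleted, with nothing to start aggregation, so the missing signal can be taken as missing protein.

Record background-subtracted Syn1 intensity inside each mask. Derive one positivity cutoff from the knockout control and keep it for both groups. Reduce the data to a mean intensity and a positive fraction for each mouse, then express the loss as 100 × (1 − Cre-positive mean / Cre-negative mean). Check that shifting the cutoff modestly leaves your conclusion intact, and compare vGluT1 density to see whether the terminals have survived. If density is unchanged, report the result as depletion of α-synuclein from excitatory terminals.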